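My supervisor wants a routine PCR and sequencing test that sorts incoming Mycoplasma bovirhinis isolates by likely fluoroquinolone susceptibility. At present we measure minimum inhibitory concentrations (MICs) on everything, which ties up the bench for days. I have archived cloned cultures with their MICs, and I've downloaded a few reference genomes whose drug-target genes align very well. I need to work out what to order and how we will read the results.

That tidy alignment says nothing about genes my references lack. In Japan, most isolates appear to carry a divergent parC′, generally beside parC, and often it alone has the Ser80 change. A reference-only assay would pass those as wild type without any failed reaction to warn me.

Before ordering, I'll query field genomes with ParC by tblastn, under genetic code 4, and examine divergent hits that aren't GyrA. Failing that, an archived high-MIC isolate with wild-type parC is my best candidate for genome sequencing.

The order will be three pairs, covering the resistance-determining regions of gyrA, parC and parC′, anchored at their 3′ ends where the flanks differ. Every submission gets all three.

My reporting rule, in Escherichia coli numbering, is that altered GyrA Ser83 plus altered Ser80 in either homolog means predicted low susceptibility. Wild type in all ParC homologs present means higher susceptibility, other patterns need MICs, and neither homolog amplifying means an invalid test.

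The rule is only correlational, and our population may differ, so I'll try it on the archive first.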